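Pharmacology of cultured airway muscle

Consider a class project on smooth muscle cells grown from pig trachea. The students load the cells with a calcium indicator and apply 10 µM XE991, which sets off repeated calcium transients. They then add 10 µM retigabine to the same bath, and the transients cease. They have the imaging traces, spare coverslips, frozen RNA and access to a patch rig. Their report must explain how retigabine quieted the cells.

Kv7 subunits differ widely in their sensitivity to XE991. A 10 µM dose removes most Kv7.4 current, which retigabine then barely restores, but leaves roughly half the current through Kv7.5-containing channels. Retigabine can raise that remainder above baseline. Since partial block can trigger transients, their disappearance need not signal a second drug target.

Begin, therefore, by identifying the dominant subunits with quantitative PCR, supported by immunostaining. Multiply the fraction of current those subunits retain in XE991 by retigabine's fold enhancement at the relevant voltage. A product near or above one predicts reversal through Kv7 itself.

Next, record current under voltage clamp in vehicle (Iv), XE991 (Ix) and both drugs (Ir), with Kv7.4 as a comparison. Recovery is (Ir − Ix)/(Iv − Ix), and one means full rescue. In intact cells, rescue should repolarize the membrane and weaken as block deepens. Suspect another target if retigabine still works after verified, near-complete block.

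Findings differ among laboratories, and the evidence for rescue comes from transfected channels, so confirm it in the airway cells.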